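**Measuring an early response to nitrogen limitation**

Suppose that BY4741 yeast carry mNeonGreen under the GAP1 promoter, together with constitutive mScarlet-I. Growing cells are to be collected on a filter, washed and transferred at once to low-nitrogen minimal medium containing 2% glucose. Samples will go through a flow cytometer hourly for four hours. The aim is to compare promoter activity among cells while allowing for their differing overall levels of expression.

Consider the new medium before choosing a readout. Sudden transfer from glucose to carbon-free or minimal ethanol medium leaves mNeonGreen faint and variable while mScarlet-I persists, so their ratio can mimic a change in promoter activity. These cells, however, keep their glucose. A few hours of nitrogen limitation under that condition produces no clear split in pH or reporter signal, and the red reference corrects for expression differences as intended. Gate on single cells, divide each cell's green fluorescence by its red fluorescence, and compare the distributions across the time points.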